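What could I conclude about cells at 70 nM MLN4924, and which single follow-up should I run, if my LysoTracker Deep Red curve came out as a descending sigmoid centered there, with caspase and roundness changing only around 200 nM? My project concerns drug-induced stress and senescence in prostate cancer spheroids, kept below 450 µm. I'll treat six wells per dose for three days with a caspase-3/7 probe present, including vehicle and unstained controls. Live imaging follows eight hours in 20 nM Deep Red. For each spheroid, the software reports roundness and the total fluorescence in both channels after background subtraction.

A cell in a vehicle spheroid keeps dividing for three days, while its counterpart in MLN4924 accumulates cullin ligase substrates such as p21, p27 and CDT1, and may stall or re-replicate its DNA. By the time the dye arrives, the treated spheroid could hold far fewer cells while remaining alive and perfectly round. Each cell then loads its acidic compartments, and the software adds everything together. That total mixes cell number with signal per cell, and roundness cannot separate them, because a small sphere is as round as a large one.

This matters especially for senescence, since senescent cells usually expand their lysosomal compartment. A spheroid with a quarter as many cells, each twice as bright, would read half of vehicle. So would a full-sized spheroid whose cells each retained half as much dye, and those are opposite biological stories.

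Could the dye simply be missing the core? Eight hours and a diameter below 450 µm make that less worrying, and both poor penetration and light attenuation should penalize the larger spheroids most, working against this decline if the vehicle ones are larger. Unstained controls cover autofluorescence. Extensive apoptosis at 70 nM also seems unlikely, since the probe is present throughout and responds at 200 nM, although a flat caspase total from fewer cells could hide a modest increase.

I could therefore conclude only that 70 nM gives a half-maximal drop in dye signal per spheroid, without detectable apoptosis or loss of shape. Growth inhibition is my leading explanation, but the curve establishes neither senescence nor lysosomal damage.

The one follow-up I would run is to dissociate identically treated and stained vehicle and 70 nM spheroids for flow cytometry with counting beads, obtaining live cells per spheroid and Deep Red per cell together. Fewer, brighter cells would support a senescence-like arrest, with permanence still unproven. Fewer cells of unchanged brightness would make this a growth inhibition curve. Only if individual cells were dimmer would I pursue a loss of lysosomal content or acidity.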